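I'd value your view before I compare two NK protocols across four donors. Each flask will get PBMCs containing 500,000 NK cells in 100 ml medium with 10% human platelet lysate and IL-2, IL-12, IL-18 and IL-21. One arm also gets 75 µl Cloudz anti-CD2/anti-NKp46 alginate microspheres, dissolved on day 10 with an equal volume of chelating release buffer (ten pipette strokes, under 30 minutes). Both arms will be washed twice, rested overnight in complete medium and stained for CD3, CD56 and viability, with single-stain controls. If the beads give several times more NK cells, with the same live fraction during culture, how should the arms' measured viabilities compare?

Dye-exclusion cytometry was developed for suspensions of single cells. It assumes that the events counted are cells, that a leaky membrane means death, and that preparation neither kills nor selectively removes many of them. Cultured NK cells generally fit these assumptions, so the question is whether bead release changes that.

Chelation could conceivably injure the bead arm by withdrawing calcium and magnesium. However, NK cells need no attachment to survive, and lymphocytes are routinely isolated and sorted in millimolar EDTA for longer than 30 minutes. To open a gap of ten percentage points, release would have to kill more than a tenth of the live cells. That is unlikely from a brief exposure and ten pipette strokes, followed by two washes and a night in complete medium. Chelation also loosens clusters, which helps to provide the single cells that the method needs.

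Residual alginate could also be counted as cells, or gel again when calcium returns. It would have to supply an appreciable share of the events in the cell gate to shift the result. Here, only 75 µl of bead suspension is dissolved, and the soluble polymer is largely discarded with the supernatants before the overnight rest. Any remaining fragments should be few relative to the expanded cells, and scatter and CD3-negative, CD56-positive gating should exclude most of them.

The two arms should therefore show similar measured viabilities, probably within a few percentage points as a rough expectation. Viability is a proportion, so several times more NK cells at the same live fraction gives a higher viable yield with about the same percentage alive. The comparison can proceed as planned, with the benefit of the beads appearing in each donor's absolute count of live NK cells.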